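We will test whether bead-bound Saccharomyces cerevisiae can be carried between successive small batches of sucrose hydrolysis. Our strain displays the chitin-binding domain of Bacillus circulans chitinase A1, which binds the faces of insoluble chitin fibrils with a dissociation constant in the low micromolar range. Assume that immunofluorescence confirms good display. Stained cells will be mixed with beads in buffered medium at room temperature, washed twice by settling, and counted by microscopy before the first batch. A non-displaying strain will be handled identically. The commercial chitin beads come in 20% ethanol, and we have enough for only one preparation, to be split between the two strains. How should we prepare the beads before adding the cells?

The beads arrive as insoluble chitin, which is already the material your domain recognizes, so there is no coupling chemistry to perform. They also arrive in 20% ethanol, which could stress the yeast or disturb binding, and which washes out readily.

Consider first that a yeast cell is several micrometres across. Unlike a soluble protein, it will reach mainly the outside of a bead. Should we grind the beads to expose more surface? That might add capacity, but fragments would settle slowly, becoming harder to separate from free cells and harder to count. You need recoverable beads, and you have no spare material.

Micromolar affinity might seem too weak to survive washing. However, a cell with good display can make many contacts at once, and they are unlikely to release together. I would expect that to withstand gentle settling, so acid treatment to remodel the surface is an unnecessary gamble. Sucrose and its products should compete poorly, since the domain recognizes a fibril face.

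Yeast might also stick nonspecifically or settle alongside the beads. The non-displaying strain will reveal that background, and microscopy distinguishes attached cells from loose ones, so I see no reason to add a blocking protein.

That comparison does depend on both strains receiving equivalent beads. Because beads sink quickly, the first portion drawn from a tube can differ from the second in number and size. Washing them together and dividing them while suspended deals with this.

So wash the whole lot, intact, four times in about ten bed volumes of your buffered binding medium, letting the beads settle and removing the liquid each time. Let them equilibrate at room temperature for about ten minutes in the last wash, and keep them wet. Then resuspend, split with a wide-bore tip, and check that the settled volumes match before adding cells. I am confident in this preparation, although retention across batches remains for your experiment to establish.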